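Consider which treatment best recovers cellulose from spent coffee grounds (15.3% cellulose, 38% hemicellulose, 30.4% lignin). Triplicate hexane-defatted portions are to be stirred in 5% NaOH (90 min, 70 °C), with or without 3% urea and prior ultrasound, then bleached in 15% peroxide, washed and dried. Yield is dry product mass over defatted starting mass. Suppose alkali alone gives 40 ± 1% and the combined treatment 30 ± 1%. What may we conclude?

Let's imagine we choose alkali alone, with tight triplicates and properly dried samples, and it later proves the worse treatment. Working backwards, the step we never checked is the weighing, because the balance counts leftover lignin and hemicellulose as readily as cellulose.

We can size that with a mass balance. From 100 g of grounds we have 15.3 g of cellulose. If that figure was measured before defatting, removing roughly 15% oil raises it to about 18 g per 100 g of defatted material. Yet our products weigh 40 g and 30 g. Even with perfect cellulose recovery, the first is at most about 38–45% cellulose and the second about 51–60%. So at least 22 g and 12 g, respectively, are something else, and both amounts exceed the 10 g gap we hoped to interpret. That is chemically reasonable, since coffee's mannan-rich hemicellulose resists mild alkali, and peroxide can whiten a residue without removing all its lignin.

Could the combined treatment instead be losing cellulose? Ultrasound can make fines that escape during washing, so some loss is possible. But to explain the whole gap we would have to lose more than half the cellulose, and 5% NaOH with 3% urea at 70 °C is far from the cold, more concentrated conditions that dissolve it. Better removal of the other components is more likely.

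We can therefore conclude only that the combined treatment leaves less solid, and that both products are substantially impure. The 40% yield does not show better cellulose recovery, and the 30% product is probably the purer one, with a similar amount of cellulose. To rank them, we need to acid-hydrolyse each product and measure glucan, other sugars and residual lignin, then report purity alongside recovery, calculated as product mass times cellulose fraction divided by starting cellulose.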